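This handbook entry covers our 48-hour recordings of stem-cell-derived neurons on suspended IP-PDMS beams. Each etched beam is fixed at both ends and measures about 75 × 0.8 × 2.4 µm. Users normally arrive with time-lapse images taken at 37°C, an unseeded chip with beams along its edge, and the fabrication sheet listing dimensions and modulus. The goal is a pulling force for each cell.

1. Mount the spare chip at 90° and **cover it with liquid before calibrating**. The mounting aligns the AFM with the cells' pull. The liquid matters most, because dry beams can be roughly six times stiffer.
2. Fit a calibrated tipless cantilever with stiffness k_c within threefold of the expected wet value, so both parts flex appreciably.
3. Press slowly on rigid substrate, then at midspan. Calculate k = k_c/[(S − 1)cos²θ], with S the rigid-to-beam slope ratio and θ the tilt. This removes the cantilever's contribution.
4. Keep that result even if it exceeds theory three- to eightfold. Models omitting prestress can be that far off, so use them neither as replacements nor for correction factors.
5. Recheck in warm medium through 48 hours. Expect little drift, but verify it, since experience covers just one design.
6. Test the full working deflection, because linearity above about 2 nN is unconfirmed. If the response curves, read forces directly from it.
7. Apply F = kδ to live midspan deflections, since fixation distorts beams. Accept only beams that carry one cell and recoil after release.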